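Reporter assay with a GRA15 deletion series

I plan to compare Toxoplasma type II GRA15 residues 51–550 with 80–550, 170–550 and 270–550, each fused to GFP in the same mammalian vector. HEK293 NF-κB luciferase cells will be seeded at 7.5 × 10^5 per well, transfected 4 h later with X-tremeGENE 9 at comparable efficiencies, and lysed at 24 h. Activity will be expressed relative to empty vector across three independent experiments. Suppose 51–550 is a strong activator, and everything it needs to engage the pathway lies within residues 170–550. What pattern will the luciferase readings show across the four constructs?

The constructs share a C-terminus and lose progressively more of the N-terminus, so the question for each is whether it retains everything needed to activate NF-κB. Both 80–550 and 170–550 contain the whole of residues 170–550. Removing residues 51–79 or 51–169 therefore takes away nothing essential, and both should activate the reporter, as 51–550 does.

Truncation can alter how much protein accumulates, even at equal transfection efficiency. To change this pattern, however, a deletion would have to make the protein so scarce or poorly folded that it barely signalled. These fusions share a vector and tag and retain the functional region, so there is no particular reason to expect that. Modest differences in abundance could shift the fold inductions, but should leave a strong activator well above empty vector. Twenty-four hours is enough for the fusions to be expressed and for luciferase to accumulate.

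The 270–550 construct is different because it cuts into the region known to be sufficient. Knowing that everything required lies within 170–550 does not tell us where in that stretch it lies. If an essential element falls within residues 170–269, activity will drop towards baseline. If all the required elements lie beyond residue 269, activity will remain high. Loss of one of several contributing sites could give an intermediate value. A low reading from a properly expressed fusion would thus implicate residues 170–269, while a high reading would narrow the sufficient region to 270–550.

Expect strong, broadly similar luciferase signals from 51–550, 80–550 and 170–550, all well above empty vector. Only 270–550 is a candidate for a major loss of activity, and whether it actually drops is what the experiment will determine.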